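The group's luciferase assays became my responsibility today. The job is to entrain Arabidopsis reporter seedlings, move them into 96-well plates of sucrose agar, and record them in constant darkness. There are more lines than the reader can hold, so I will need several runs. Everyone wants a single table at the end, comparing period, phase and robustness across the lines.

The calendar needs my attention first. Loading everything in one afternoon would be convenient, but later plates would sit through extra light/dark cycles. Those can progressively damp the rhythms, scatter periods and push phase back about an hour a cycle at first. My table could end up ranking places in the queue.

So each run gets its own sowing date. Seedlings will finish entrainment on growth plates, enter the wells late in the day at about six days old, and start recording that dusk.

I will use FFT nonlinear least squares on one common window of three or more cycles, reading phase at the second peak. What about traces that will not fit? Discarding them would make a poor line look healthy. I will list their percentage and enter each as 1 in the mean relative amplitude error, where higher means weaker.

The cause is unknown and the evidence is narrow. Before allowing any wait, I should test our reporter with equally old controls given zero to three cycles in the wells.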